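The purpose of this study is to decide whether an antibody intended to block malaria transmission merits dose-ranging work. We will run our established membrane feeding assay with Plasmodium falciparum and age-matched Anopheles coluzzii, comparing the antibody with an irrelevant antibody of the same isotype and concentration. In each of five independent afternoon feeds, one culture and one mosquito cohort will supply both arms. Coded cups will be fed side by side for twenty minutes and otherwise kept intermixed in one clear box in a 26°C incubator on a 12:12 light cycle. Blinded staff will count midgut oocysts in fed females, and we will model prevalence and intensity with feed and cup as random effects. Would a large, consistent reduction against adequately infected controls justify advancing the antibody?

Oocyst counts in fed females measure how many parasites completed fertilization, crossed the midgut wall and established themselves. Attributing a reduction to the antibody requires that the two arms differ in nothing else that affects those steps, so the comparability of the cups deserves the closest attention.

Culture infectivity and mosquito susceptibility vary considerably between feeds. Here, each feed supplies both arms from one culture and one cohort, so that variation is shared within every comparison. Cooling of the blood or a delay before feeding can also reduce infection, but simultaneous twenty-minute feeds give neither arm a systematic advantage. The matched irrelevant antibody accounts for the general effects of adding immunoglobulin.

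Housing could matter because early P. falciparum development is sensitive to heat, and a clear box under lights may run slightly warmer than its incubator. However, 26°C is a standard temperature, and the coded cups are intermixed in the same box. Any warming, uneven lighting or effect of afternoon feeding would fall on both arms. If conditions suppressed infection badly, the controls would reveal it, and the decision already requires them to be adequately infected.

The counts themselves could mislead if one arm fed less readily or if scoring were biased. Restricting dissection to fed females removes the unfed mosquitoes that would otherwise look protected, and blinding guards the scoring. Oocysts are also unevenly distributed, and mosquitoes sharing a cup are not independent. Modelling feed and cup addresses that clustering, while a large reduction recurring across five independent feeds would be hard to attribute to one unlucky cup.

Finally, a laboratory culture at one antibody concentration cannot establish potency or protection in the field. The decision requires neither, since it concerns only whether further concentrations deserve testing.

Yes, a large, consistent reduction against adequately infected controls would justify advancing the antibody to dose-ranging work. That reading can be held with high confidence, and the study should proceed as designed.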